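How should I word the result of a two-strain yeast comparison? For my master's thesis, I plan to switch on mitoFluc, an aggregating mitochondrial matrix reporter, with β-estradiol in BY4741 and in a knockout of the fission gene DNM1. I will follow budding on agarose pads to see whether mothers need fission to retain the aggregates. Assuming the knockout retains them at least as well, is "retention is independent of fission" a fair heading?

That heading would go too far. BY4741 dnm1Δ cells do pass mitoFluc aggregates to fewer buds, but those aggregates sit mainly in mitochondrial nets. Cells that additionally lack the fusion gene FZO1 have tubular mitochondria and pass aggregates on more often than wild type, although fission is absent in both mutants.

Check shape with a mitochondrial marker before interpreting your knockout. Once you see nets, put dnm1Δ fzo1Δ on the pads too. Show all three strains, and write a heading that attributes the double mutant's poorer retention to the combined loss of fission and fusion.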